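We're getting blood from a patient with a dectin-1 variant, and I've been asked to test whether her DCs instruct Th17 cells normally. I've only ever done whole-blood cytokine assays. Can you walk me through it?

You'll grow DCs from her monocytes, stimulate dectin-1, and add healthy naive T cells so that any defect maps to her DCs. Practise on healthy blood first.

Collect 30 to 40 mL of heparinised blood from her and two or three controls, noting any immunosuppressants. Isolate PBMCs over Ficoll, select monocytes with CD14 beads and freeze spare cells. Culture at 1 million/mL in RPMI with 10% FCS, GM-CSF (50 ng/mL) and IL-4 (25 ng/mL) for six days, feeding on day three.

Stimulate for 48 hours with medium, curdlan (10 µg/mL), heat-killed Candida (one per DC) or LPS (100 ng/mL). Keep this interval the same for everyone: DCs take many hours to activate TGF-β, so adding T cells early can make even control Th17 cells mostly IFN-γ+. Sample supernatants at 24 hours for IL-1β, IL-6 and IL-23, and stain for CD86 and, on unstimulated cells, dectin-1.

Wash, then plate 10,000 DCs with 50,000 naive CD4+ T cells in triplicate round-bottom wells, using one unrelated T cell donor throughout. Add IL-2 (10 U/mL) from day five. Around day eleven, restimulate for five hours with PMA, ionomycin and brefeldin A, then stain for viability, CD3, IL-17, IFN-γ and IL-10. Report total IL-17+ frequency, the fraction co-producing IFN-γ and the DC priming time. Include T cells alone, plus memory CD4+ co-cultures as a fallback, because naive cells yield little IL-17.

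Weak curdlan responses with normal LPS responses support a dectin-1 defect, although Candida responses may survive through other receptors. If blood is scarce, start with 24-hour PBMC cytokines using the same stimuli.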